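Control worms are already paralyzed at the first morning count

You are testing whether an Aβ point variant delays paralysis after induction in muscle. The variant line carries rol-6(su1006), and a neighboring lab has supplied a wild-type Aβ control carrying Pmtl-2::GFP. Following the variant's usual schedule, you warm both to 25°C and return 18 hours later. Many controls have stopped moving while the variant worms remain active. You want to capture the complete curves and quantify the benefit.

The variant rolls and the control does not. Roller strains paralyze later than intestinal GFP strains even when their Aβ constructs are identical, which could explain both the missed onset and the seeming benefit. Arriving earlier fixes only the first problem.

Replace the control with a rol-6(su1006) strain expressing wild-type Aβ in the same smg-1(ts) background. Pilot the timing, then count every two hours, starting at hour 12 for any GFP plates you retain. Use three populations totaling over 100 worms per genotype on at least three occasions. Each time, subtract the new control's time to 50% paralysis from the variant's.

If the gap disappears, you have no evidence of protection. If it persists, check for lower expression by blotting at about 24 hours and normalizing all Aβ bands together to loading. Then seek the same direction of effect in an independent GFP pair.

Only a few strains underpin the Roller delay. Run both wild-type controls together to check it locally, but do not deduct that difference from other lines.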